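Resin cleanup is meant to strip host material from avian reovirus samples before sequencing. It looks effective with a culture-adapted strain, but field isolates give few viral reads, probably because large host nucleic acids come through too.

A fluorescent marker of DNA replication also travels badly. It lights up about when copying begins in cycling breast cells, but ahead of detectable copying in cells recovering from starvation. Each calibration, moved elsewhere, predicts the case it came from.

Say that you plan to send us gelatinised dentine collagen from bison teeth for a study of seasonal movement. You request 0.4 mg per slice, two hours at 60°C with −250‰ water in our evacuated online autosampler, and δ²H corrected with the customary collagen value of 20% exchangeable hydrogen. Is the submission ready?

The customary value is your adapted strain or cycling cell. It comes largely from offline methods, where moisture regained from air may inflate it. If your slices exchange less, the correction will remove too much light hydrogen, leaving δ²H too high and suggesting the wrong grazing range.

Bone collagen under these online conditions can show only about 6%, roughly 5–10%. Laboratories report mixed results even for bone, and for dentine this is only a suspicion, so don't simply substitute 6%. Send two aliquots per slice, for waters 1050‰ apart. Bone-like behaviour should separate them by about 60–65‰, whereas 20% would give about 210‰. Divide each separation by 1050 and by your stated fractionation factor, and correct that slice with the result.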